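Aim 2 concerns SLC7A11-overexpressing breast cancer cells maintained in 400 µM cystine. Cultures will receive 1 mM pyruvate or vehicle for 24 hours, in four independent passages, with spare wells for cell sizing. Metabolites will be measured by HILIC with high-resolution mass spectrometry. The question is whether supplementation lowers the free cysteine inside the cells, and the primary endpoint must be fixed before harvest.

The primary endpoint will be the cysteine–triose phosphate conjugates 1DC and 3GC, measured in 80% methanol extracts containing no N-ethylmaleimide (NEM). Both are made irreversibly before harvest and serve as proxies for unbound cysteine. Cys–NEM is unsuitable because even gentle capping liberates cysteine from its pyruvate adduct, 2MTDC, and can erase a true treatment difference.

Extracts will be scaled to cell volume and spiked equally with labelled conjugates, which will also confirm retention and fragmentation. Within each passage, we will calculate:

Fold change = (conjugate area/standard area) with pyruvate ÷ (conjugate area/standard area) with vehicle.

Secondary endpoints will be 2MTDC in unspiked aliquots, as the standards contain NEM, and total available cysteine in separate NEM-extracted wells. Sequestration will be inferred if both conjugates decrease, 2MTDC increases and the total does not decline. Any accompanying shift in triose phosphates or conjugate export will be reported as confounding.

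Because support for these proxies is narrow and indirect, acceptance requires a rising response to 50–800 µM cystine and suppression by 0.5 µM erastin. Absolute concentrations and rapid changes will not be estimated.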